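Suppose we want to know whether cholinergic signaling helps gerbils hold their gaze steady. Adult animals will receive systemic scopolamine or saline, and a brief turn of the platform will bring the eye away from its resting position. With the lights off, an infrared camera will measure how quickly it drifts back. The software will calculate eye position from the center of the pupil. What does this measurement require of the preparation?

Finding the pupil's center requires a visible edge, so the pupil must stay small in darkness. Its size reflects a balance between muscarinic constriction and adrenergic dilation. Pilocarpine drives constriction, but scopolamine blocks the receptors involved. This might be why, going by anecdote, pilocarpine alone fails in scopolamine-treated mice, although poor dosing or timing could also be responsible.

Reducing adrenergic dilation bypasses that block, which suggests adding brimonidine 0.2%/timolol 0.5%. The combination does allow tracking in adult mice at 0.3 μg/g scopolamine, but success in gerbils cannot be assumed.

A pilot therefore comes first. Give a few scopolamine-treated gerbils pilocarpine plus just enough brimonidine/timolol to cover the eye, and use pilocarpine alone on another day. Follow pupil diameter, lost frames, alertness and temperature for whole sessions. Compare drift under both preparations in saline animals too, on separate days in balanced order.

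Finally, a group difference isolates scopolamine only if the drops match. Give everyone pilocarpine alone if it suffices. Otherwise, adjust and retest the combination, and adopt it for everyone once it tracks without disturbing drift, alertness or temperature.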